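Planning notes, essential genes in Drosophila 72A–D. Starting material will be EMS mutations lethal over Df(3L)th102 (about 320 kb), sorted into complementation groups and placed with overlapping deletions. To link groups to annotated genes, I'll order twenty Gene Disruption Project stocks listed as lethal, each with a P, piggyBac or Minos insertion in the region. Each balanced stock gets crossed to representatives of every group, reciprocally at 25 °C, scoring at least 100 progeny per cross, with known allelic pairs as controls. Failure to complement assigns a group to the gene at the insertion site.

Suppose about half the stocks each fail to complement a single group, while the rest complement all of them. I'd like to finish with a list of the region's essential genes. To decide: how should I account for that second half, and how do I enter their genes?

Enter those genes as unconfirmed, and keep them off the essential list until each insertion stock has been crossed to Df(3L)th102. Many will probably prove viable over the deletion, with their lethality lying elsewhere on the chromosome.

It is tempting to read them as ten essential genes that the EMS screen missed. However, "lethal" in a stock list describes the whole chromosome. Second-site lethals can arise during transposon mobilisation or accumulate over a balancer, and such a chromosome would complement every group, exactly as seen here. If the EMS groups mostly have several alleles each, the screen is near saturation and so many missed genes would be especially unlikely. The reciprocal crosses and allelic controls cannot separate these explanations.

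I'll therefore score at least 100 progeny from each deficiency cross for the non-balancer class. If insertion/Df flies survive in the expected numbers, the stock's lethality is almost certainly unrelated, and I'll record "insertion viable over deficiency; essentiality not established". That does not make the gene dispensable, since an insertion can leave it functional. If they die, the lethal lies within the deletion and is a candidate new group. I'll place it with the overlapping deletions and tie it to the gene by precise excision, rescue or an independent allele.

The first half can be assigned as planned, because failure to complement an independently induced, mapped mutation already places their lethality in the region.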